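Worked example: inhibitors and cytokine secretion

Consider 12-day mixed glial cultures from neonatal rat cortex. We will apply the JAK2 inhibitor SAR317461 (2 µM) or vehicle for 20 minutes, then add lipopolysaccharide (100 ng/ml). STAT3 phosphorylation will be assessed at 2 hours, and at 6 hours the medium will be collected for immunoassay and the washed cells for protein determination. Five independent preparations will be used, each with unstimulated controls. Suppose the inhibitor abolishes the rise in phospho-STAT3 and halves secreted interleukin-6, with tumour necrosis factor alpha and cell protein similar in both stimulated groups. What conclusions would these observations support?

Let's begin with what the immunoassay sees, which is cytokine accumulated in the medium over six hours. We could get half as much IL-6 from fewer cells or a general failure of secretion. But we would then expect lower cell protein or TNF-α, and both hold. Protein mostly reflects astrocytes and could conceal microglial loss, but TNF-α comes largely from microglia, making losses large enough to halve IL-6 unlikely. Direct assay interference is also improbable with 2 µM of a small molecule.

Our other readout responds to phosphorylated STAT3. LPS raises this mainly indirectly, through released cytokines that activate JAKs, and two hours allows time for that. Could we lose the signal simply because there is less IL-6? That may contribute, but halving one ligand explains complete abolition less readily than kinase inhibition does. If the drug were inactive, we would see both responses rise above unstimulated controls just as they do with vehicle.

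Now suppose STAT3 had no role in IL-6 production. We could still see this pattern, because at 2 µM the compound may affect other JAKs or other targets. That is plausible enough to limit our mechanistic claim, although the drug's effect stands.

We can conclude that SAR317461 blocks LPS-induced STAT3 phosphorylation and halves IL-6 secretion while sparing TNF-α at six hours, without evidence of gross cell loss. This is consistent with JAK–STAT signalling amplifying IL-6 production, with the remainder not needing the STAT3 rise. Assigning the effect specifically to JAK2 or STAT3 would require knockdown or comparable independent evidence.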